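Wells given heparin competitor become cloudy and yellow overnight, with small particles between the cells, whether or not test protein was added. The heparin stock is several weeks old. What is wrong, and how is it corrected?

The heparin stock is almost certainly contaminated, most likely with bacteria. Overnight cloudiness with yellow medium means something is growing and producing acid, and its appearance without test protein points to the heparin or whatever was used to dilute it. Heparin powder is usually not sterile, and preservative-free solutions can support growth over several weeks, even in the fridge. A precipitate could give particles, but would not normally turn the medium yellow.

To confirm, look at an affected well at 400× under phase contrast for rods, cocci or budding yeast. Then incubate antibiotic-free medium without cells at 37°C in three tubes: one with the old stock, one with its diluent and one with nothing added. Clouding within one or two days identifies the source. If only the heparin tube turns, your other reagents are probably fine, whereas growth in all three implicates the medium or handling.

Disinfect and discard the affected plates and the old stock, along with any working dilutions, and clean the hood, pipettes and incubator shelf. Don't try to rescue the stock by filtering it or adding antibiotics, because endotoxin and other bacterial products will remain. Your parent cultures can stay if they never received it and still look clean.

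Make fresh heparin at 10 mg/mL in sterile, culture-grade water or PBS, and pass it through a 0.22 µm PES filter in the hood. Avoid positively charged membranes, which bind heparin. Freeze single-use aliquots at minus 20°C, and test one in medium for 48 hours before the next experiment. Preservative-free injectable heparin is a convenient sterile alternative, at roughly 180 to 200 units per mg.

The competition results from these plates need repeating, since acid and bacteria alter cell behaviour and can degrade the protein. Treat earlier short assays with this stock cautiously too, as an hour's incubation would not have revealed the contamination.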